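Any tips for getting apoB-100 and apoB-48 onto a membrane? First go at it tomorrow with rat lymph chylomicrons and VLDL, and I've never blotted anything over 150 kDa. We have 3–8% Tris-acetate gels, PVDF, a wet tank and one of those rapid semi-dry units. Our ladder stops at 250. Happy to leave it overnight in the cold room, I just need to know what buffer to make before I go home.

Use the wet tank overnight. Make 25 mM Tris, 192 mM glycine, 10% methanol and 0.05% SDS. Per liter, that's 3.03 g Tris base, 14.4 g glycine, 100 mL methanol and 5 mL of 10% SDS. Don't adjust the pH, and chill it tonight. The SDS and reduced methanol help apoB leave the gel.

- Heat samples in reducing LDS buffer at 70°C for 10 minutes. Start with 1 to 5 µg protein per lane, and delipidate very milky samples with cold ethanol/ether to prevent streaking.
- Run at 150 V for 60 to 75 minutes.
- Wet the PVDF in methanol, then buffer. Handle the sticky top of the gel gently and don't trim it.
- Transfer at 30 V for 16 hours in the cold room, with stirring.

Your ladder will do. ApoB-48 runs near the 250 kDa marker, and apoB-100, at over 500 kDa, sits well above it. Human LDL makes a handy apoB-100 marker. Expect mostly B-48 in chylomicrons and both in plasma VLDL, since rat liver makes both, and check that your antibody recognizes the shared N-terminal half.

Afterward, stain the membrane with Ponceau and the gel with Coomassie. If much apoB remains in the gel, use 0.1% SDS and 5% methanol next time.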